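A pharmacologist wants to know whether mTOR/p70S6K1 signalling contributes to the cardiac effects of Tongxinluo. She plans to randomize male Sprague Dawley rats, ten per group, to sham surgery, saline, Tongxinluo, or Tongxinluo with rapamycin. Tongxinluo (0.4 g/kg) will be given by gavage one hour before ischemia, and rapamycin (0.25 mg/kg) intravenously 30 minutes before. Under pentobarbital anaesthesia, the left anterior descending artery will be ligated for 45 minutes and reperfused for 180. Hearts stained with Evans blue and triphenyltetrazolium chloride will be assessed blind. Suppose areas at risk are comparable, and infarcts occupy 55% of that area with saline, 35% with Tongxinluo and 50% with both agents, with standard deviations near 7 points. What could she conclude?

Let's put the three numbers up: 55, 35 and 50. With ten rats per group and standard deviations near 7, the standard error of a difference is about 3 points. Tongxinluo saves 20 points, and adding rapamycin gives back 15, each with a 95% interval of roughly 7 points either way. Both effects are clear. The remaining 5-point gap from saline could be zero or some residual protection.

Now we notice that no group gets rapamycin alone. Could it be doing independent damage that merely offsets the benefit? To explain the whole reversal additively, it would have to raise infarcts from 55% to about 70% of the area at risk. That is a lot to ask of one low dose over roughly four hours. Acute rapamycin at this sort of dose is generally neutral on infarct size, and in some settings it is protective. A few points of harm would change our estimate of how much protection is blocked, but would leave the interpretation standing.

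Next we ask how precisely rapamycin identifies the pathway. It is a selective inhibitor, and brief exposure acts mainly on mTORC1, so an unrelated target is unlikely to explain 15 points. However, mTORC1 has outputs besides p70S6K1, and infarct size can't distinguish among them. That limits how narrowly we name the mechanism.

She can reasonably conclude that Tongxinluo reduces acute infarct size in these rats and that rapamycin removes much of the benefit, roughly three quarters on the point estimates. This supports a contribution from mTOR/p70S6K1 signalling, without establishing complete dependence or p70S6K1 as the essential effector. A rapamycin-only group would formally confirm the interaction, and phospho-p70S6K1 measurements would show pathway engagement, but blockade of protection is already the likeliest reading.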